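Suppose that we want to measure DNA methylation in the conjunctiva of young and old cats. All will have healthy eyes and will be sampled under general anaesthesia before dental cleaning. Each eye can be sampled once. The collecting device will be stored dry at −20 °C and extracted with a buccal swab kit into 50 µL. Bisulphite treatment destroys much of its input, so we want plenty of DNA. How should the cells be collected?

The obvious worry, that cats will struggle and spoil the sampling, is removed by the anaesthetic.

What matters more is that the material must travel from tissue to tube on a tool. Any such tool has to reach the surface, loosen cells, carry them away and give them up again. These steps act in series, so excellence at one can be cancelled by losses at another. Yet we tend to choose by the step that is easiest to picture, the scraping.

Here that habit would suggest a stiff cervical cytology brush. Its stiffness helps to detach epithelium, but a small swab probably fits the conjunctival sac better, and dense fibres may hold and release a scant sample better. Choosing the brush would cost DNA, and poor extracts might be blamed on the tissue itself.

Which tool wins cannot be deduced, but for healthy feline conjunctiva it is known. A small, soft flocked swab recovers about five times more host DNA than a cervical brush, even under anaesthesia, so abrasiveness is a poor guide to yield. Use the flocked swab in both age groups. Before committing the samples, take a few through storage and extraction, and quantify a single-copy gene such as albumin by duplicate qPCR against a standard curve. Check that the amount in 50 µL meets the input required by the bisulphite kit.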